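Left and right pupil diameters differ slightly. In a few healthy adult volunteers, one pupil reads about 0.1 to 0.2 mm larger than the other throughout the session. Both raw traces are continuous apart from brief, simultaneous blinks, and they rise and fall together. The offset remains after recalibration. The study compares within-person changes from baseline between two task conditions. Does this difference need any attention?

No, this needs no correction. A steady difference of 0.1 to 0.2 mm is common in healthy adults and is below the roughly 0.4 mm usually used to define anisocoria. It may be a real asymmetry or a small effect of the camera viewing each eye from a different angle. Recalibration wouldn't be expected to remove either, since it calibrates gaze position.

Your continuous traces that rise and fall together are what good binocular data look like, and a constant offset cancels when you subtract the baseline. I would keep all these volunteers and process them like everyone else:

1. Remove blinks from each eye's trace, with a margin of about 100 ms before and 150 ms after, and interpolate short gaps, typically up to 500 ms.

2. Subtract each eye's own baseline on every trial, using the mean of the 500 ms or so before the stimulus. Changes in millimetres are preferable to percentages, which depend on starting size.

3. Average the two corrected traces and compare conditions within each person. Using the same single eye throughout is also fine, and is the better choice if one eye is consistently less noisy.

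The order is useful because, if you average raw diameters and one eye briefly drops out, switching to the remaining eye creates a false step of half the offset. Here that would be 0.05 to 0.1 mm, which can be as large as a task effect. Correcting each eye first avoids it.

For the methods section, it is enough to say that the pupils were baseline corrected separately and then averaged.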